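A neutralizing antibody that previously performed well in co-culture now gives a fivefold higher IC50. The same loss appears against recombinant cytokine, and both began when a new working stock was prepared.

The new working stock most likely contains less active antibody than you think. Seeing the same loss against recombinant cytokine makes the co-culture an unlikely culprit.

- A dilution or concentration error is likeliest. Check the calculation, units and source vial, since treating 1 mg/mL as 5 mg/mL would explain it exactly.

- Adsorption is next, especially below about 0.1 mg/mL without carrier. Use low-binding tubes and buffer containing 0.1% BSA.

- Handling may have damaged it, through repeated freezing, foaming or unsuitable buffer. Replace it, and mix thawed or reconstituted material gently but thoroughly before sampling.

The quickest test is to make a fresh dilution from the parent vial and run it beside the suspect stock against recombinant cytokine, including the old stock or an untouched aliquot if available. If potency returns, discard the suspect stock and repeat the affected runs.

For a same-day clue, measure A280 if the stock is carrier-free and concentrated enough. IgG at 1 mg/mL reads about 1.4 over a 1 cm path. Otherwise, use an IgG ELISA. A low concentration points to dilution error or loss, while a correct one suggests damage.

If the fresh dilution is also weak, check the parent by SEC and try another lot. Should that be weak too, check whether the diluent or cells changed at the same time.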